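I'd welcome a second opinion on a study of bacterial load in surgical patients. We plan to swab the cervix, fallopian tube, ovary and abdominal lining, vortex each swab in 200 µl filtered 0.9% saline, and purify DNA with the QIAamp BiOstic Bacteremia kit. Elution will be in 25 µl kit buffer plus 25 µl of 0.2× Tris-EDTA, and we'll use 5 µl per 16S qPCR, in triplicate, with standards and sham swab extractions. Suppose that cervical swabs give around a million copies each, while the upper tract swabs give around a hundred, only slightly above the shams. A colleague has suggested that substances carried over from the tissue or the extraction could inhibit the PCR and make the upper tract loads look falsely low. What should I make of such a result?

I'll start with how much inhibition would be needed. The gap is ten thousandfold, or about thirteen PCR cycles, so inhibitors would have to suppress upper tract samples enormously while sparing cervical ones. Blood on surgical swabs can inhibit PCR, but this kit is designed to purify bacterial DNA from blood cultures and includes inhibitor removal. A swab is a light load for it, and mucus-rich cervical samples are hardly cleaner. I could imagine a cycle or two of delay, but not thirteen.

The extraction reagents don't worry me either. The saline is washed away, and the eluate contains about 0.1 mM EDTA, falling to roughly 0.025 mM in a 20 µl reaction, which is negligible beside millimolar magnesium. Upper tract samples also read slightly above the shams, whereas severe tissue inhibition should suppress that shared background and push them below.

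What does limit my reading is the measurement floor. A hundred copies per swab means about ten per well, and the shams account for most of them. I wouldn't treat the small excess as proof of resident bacteria.

I would take the result as showing a truly very low load on upper tract swabs, at or just above background and roughly four orders of magnitude below the cervix. Inhibition is very unlikely to explain it. Spiking a known template into a few upper tract and sham eluates would answer your colleague cheaply, and I would expect nearly identical Ct values.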